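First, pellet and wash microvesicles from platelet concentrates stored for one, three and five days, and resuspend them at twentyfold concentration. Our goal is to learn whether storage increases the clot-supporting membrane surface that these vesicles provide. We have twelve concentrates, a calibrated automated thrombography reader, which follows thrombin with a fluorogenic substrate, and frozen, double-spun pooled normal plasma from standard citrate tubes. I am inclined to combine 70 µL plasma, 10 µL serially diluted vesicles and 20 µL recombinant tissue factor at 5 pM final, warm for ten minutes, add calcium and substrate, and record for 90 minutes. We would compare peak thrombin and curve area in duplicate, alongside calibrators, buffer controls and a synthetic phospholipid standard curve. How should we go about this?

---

Thrombin generation reports membrane surface only while phospholipid is limiting. With 20 µL of calcium and substrate, the usual addition, each well holds 120 µL, so twentyfold vesicles end up at about 1.7 times their concentration in the bag. The top dose could approach the plateau, where differences between days would shrink. Serial dilution and the synthetic standard curve already reveal that plateau and allow comparison on the rising portion, where peak thrombin should be more responsive than curve area.

Background membrane could also narrow the range. Double-spun plasma retains some vesicles, and recombinant tissue factor is usually supplied in lipid. However, double spinning removes nearly all the platelets that would fragment on freezing, and picomolar tissue factor ordinarily brings much less lipid than the few micromolar needed to saturate the reaction. Both contributions are the same in every well and are measured by the buffer controls, so they should not create a storage trend.

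Standard citrate tubes leave contact activation unblocked, and factor XII can be activated during warming. This matters when the trigger is absent or around 1 pM or less. At 5 pM, tissue factor starts coagulation within a few minutes and dominates the slower contact route. It should likewise swamp any trace of tissue factor on the vesicles. Differences will therefore mainly reflect the surface available for assembling clotting complexes, which is the quantity of interest, and a contact inhibitor would add little.

Carryover from the concentrates could change clotting factor or citrate levels, but washing removes most soluble material, and the suspension makes up only a twelfth of the reaction. The common plasma pool supplies those components uniformly. Calibrators correct for substrate consumption and optical losses, while sampling twelve concentrates over time lets each serve as its own reference despite donor variation.

None of these risks is likely to distort the comparison between storage days. The design can be expected to answer the question, so go ahead as planned.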